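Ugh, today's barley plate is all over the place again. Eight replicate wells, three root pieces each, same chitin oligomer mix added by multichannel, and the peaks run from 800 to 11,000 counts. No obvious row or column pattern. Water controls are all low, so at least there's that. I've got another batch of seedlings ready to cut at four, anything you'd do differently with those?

I'd change how you pick and rest the pieces. With low water controls and no plate pattern, the likeliest cause is the tissue itself, and three pieces per well won't average out much. Assuming this is a luminol burst, here is what I'd do at four, in order of priority.

1. Match the tissue. Responses vary along the root and between seedlings, so cut equal lengths, say 5 mm, from one fixed zone of similar seminal roots, with tips either always in or always out. Pool them in water and deal them out randomly, five or six per well if they fit submerged.
2. Cut down on damage. Use a fresh blade, cut under water and move the pieces with a soft brush, since crushed or dried tissue responds badly. Rest them overnight in the assay plate in 150 to 200 µL of water, covered and dark.
3. Make tomorrow's exchange gentle and complete. Remove the water a few columns at a time so nothing dries, and check that no pieces leave on the tips or stick to the walls. Add the luminol and peroxidase, let the baseline settle, then add the elicitor in a generous volume, such as 50 µL, so it mixes.
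4. Check the dose. Long oligomers can settle, so mix the stock well and make one master mix. Use a dose near saturation, around 1 µM for CO8, because the steep part of the curve magnifies small differences.

Before cutting, overlay today's traces. Similar shapes with different heights suggest tissue differences, while late or drawn-out peaks suggest poor mixing. If they're already falling at the first read, you're missing the peak and should start fewer wells at once. Look in the lowest and highest wells too, if you still have the plate.

If seedlings allow, run eight wells your old way alongside. Some scatter is normal, so if it persists, use 12 to 16 wells and compare log-transformed integrated counts.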